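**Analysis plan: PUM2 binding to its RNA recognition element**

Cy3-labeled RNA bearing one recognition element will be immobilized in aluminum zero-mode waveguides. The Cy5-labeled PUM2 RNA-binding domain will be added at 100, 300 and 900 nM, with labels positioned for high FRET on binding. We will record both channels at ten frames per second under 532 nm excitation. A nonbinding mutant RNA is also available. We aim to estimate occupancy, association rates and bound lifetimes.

**Rationale.** Surface-adsorbed PUM2 can raise acceptor intensity (A) without lowering donor intensity (D), so thresholding FRET efficiency would overstate binding. We will therefore require a donor drop, using **M = A × (D − D0)²**.

**Processing.** After background and bleed-through correction, we will omit blinks and bleaching, identified by the donor reaching background. Each molecule's unbound intensity, D0, will be the median of its upper donor plateau. Traces without a stable plateau will be set aside.

**Classification.** Because M varies with brightness cubed, every trace will receive its own threshold. We will start at one eighth to one quarter of M during clearly anticorrelated events, raising it if needed to clear baseline noise. Frames exceeding it will count as bound.

**Validation.** Error rates for this classifier are unknown. We will accept the assignments if event boundaries show opposing intensity steps and the mutant yields essentially no events with 900 nM labeled PUM2. We will also test whether association scales with concentration while lifetimes remain constant. Low-FRET binding may go undetected.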